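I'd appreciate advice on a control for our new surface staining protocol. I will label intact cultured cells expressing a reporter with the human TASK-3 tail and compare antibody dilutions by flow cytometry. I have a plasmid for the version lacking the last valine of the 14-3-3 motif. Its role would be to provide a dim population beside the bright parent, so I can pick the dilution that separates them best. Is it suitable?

It suits that job well. Trouble arises when this deletion is taken as proof that 14-3-3 cannot bind, since it is poorly phosphorylated and its phosphopeptide still binds most isoforms at low micromolar concentrations. Your comparison needs only low surface expression, and the deletion removes most of it, whatever the mechanism. No binding titration or phosphorylation assay is needed.

Transfect parent and deletion in parallel, and include untransfected cells to define background. Stain all three across your dilution series, then choose the dilution that best separates the two reporters.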